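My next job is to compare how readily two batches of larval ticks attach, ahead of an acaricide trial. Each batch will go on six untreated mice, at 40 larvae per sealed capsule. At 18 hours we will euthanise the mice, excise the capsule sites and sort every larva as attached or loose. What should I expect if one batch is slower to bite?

I'd be judging arrivals from the number present, which goes wrong if departures differ between groups. A metabolite can fall inside drug-treated cells, possibly through export rather than slower production. In acaricide trials, fed larvae leave, dead ones stay and latecomers fill the gaps, so subtracting attachment counts flatters the drug.

But is anything leaving here? Larvae need days to finish a meal, so none will have dropped off replete by 18 hours, and there is no drug to change their stay. Sorting the entire contents of each capsule also leaves no hidden feeders.

I expect a batch that is appreciably slower over this period to have a smaller attached fraction. I'll calculate that fraction for each mouse and compare the batches directly.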